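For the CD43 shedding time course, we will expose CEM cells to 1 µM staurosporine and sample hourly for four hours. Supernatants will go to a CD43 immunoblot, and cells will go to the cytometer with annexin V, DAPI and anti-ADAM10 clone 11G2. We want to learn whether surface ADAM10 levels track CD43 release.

1. Record the decline as "loss of 11G2 staining." Nearly all apoptotic cells will be negative by about three hours despite rising ADAM10-dependent shedding, which leaves abundance unresolved.
2. Each hour, also stain unfixed cells with a knockout-validated antibody against an extracellular, non-disintegrin epitope, to avoid relying on 11G2's site.
3. Calculate each antibody's apoptotic-to-live ratio after subtracting each population's background.
4. A fall confined to 11G2 supports masking, so try the other antibody for the curve. If both drop, both sites could be hidden, so sort, surface-biotinylate and immunoblot captured ADAM10 before reporting loss.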